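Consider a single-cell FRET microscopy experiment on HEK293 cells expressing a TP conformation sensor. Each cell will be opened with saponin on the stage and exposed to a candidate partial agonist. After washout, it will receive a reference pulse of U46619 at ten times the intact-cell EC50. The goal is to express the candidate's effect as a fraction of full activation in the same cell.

With simple binding, fractional response equals dose/(dose + EC50). If opening cells multiplies the EC50 by k, the reference pulse gives 10/(10 + k). Intact cells therefore reach 91%, but permeabilization makes k roughly five to ten for this sensor, shrinking the reference and flattering the candidate.

Not every laboratory finds this, so measure it. In matched intact and opened cells, divide the pulse response by a saturating response. Keep the pulse if both reach about 90%. If opened cells respond but fall short, fit their full curve and use a plateau dose.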